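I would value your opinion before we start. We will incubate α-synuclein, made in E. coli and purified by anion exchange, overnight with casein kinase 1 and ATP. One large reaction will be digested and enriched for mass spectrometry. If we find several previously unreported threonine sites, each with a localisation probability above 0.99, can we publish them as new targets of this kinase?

You could say only that they were detected. Your argument rests on the starting material being blank, and that is assumed rather than measured. When a method concentrates a rare species, even a slight departure from blank can yield excellent data, and statistics on identity say nothing about origin.

In your case the assumption is that protein from bacteria gives no phosphosites. Yet α-synuclein made this way can give them with no kinase added. Phosphorylation in the host, contaminating enzymes and carryover are possible explanations. Your threonines might be correctly localised and still have nothing to do with casein kinase 1. This has not been a consistent finding among laboratories, so check it with your own protein.

Replace the large reaction with three smaller ones, and add three overnight incubations of the same batch with ATP alone. The replication matters because background sites surface only in some runs. Process all six identically, run the controls first, and compare peak areas normalised to spiked β-casein. Claim a threonine only if its signal climbs reproducibly above the controls, and confirm the important ones by comparing radiolabel incorporation into wild-type protein and alanine mutants.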